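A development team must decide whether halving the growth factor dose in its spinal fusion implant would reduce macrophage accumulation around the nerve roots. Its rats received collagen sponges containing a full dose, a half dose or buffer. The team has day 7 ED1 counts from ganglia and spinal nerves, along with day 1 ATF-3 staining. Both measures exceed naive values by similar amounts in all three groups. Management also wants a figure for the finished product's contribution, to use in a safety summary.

Start with what each rat experienced. Let B be baseline macrophage density, S the increase from surgery, C the further increase from the soaked sponge, and D the further change from drug. The group means are then as follows.

Naive = B

Buffer sponge = B + S + C

Drug sponge = B + S + C + D

Similar implanted groups suggest that D is small, so halving the dose promises little. The product's contribution, however, is C + D, and these groups reveal C only within the sum S + C.

Setting C to zero is unjustified, because buffer-soaked collagen can attract macrophages into ganglia and nerves that it probably does not touch. Nor can ATF-3 stand in for S, since surgery alone may raise it just as far with fewer macrophages.

The missing equation is surgery alone = B + S. Run identically operated, unimplanted rats alongside implanted ones, then subtract their density from the drug group's to obtain C + D. Reporting only D could substantially understate the product's effect. Evidence across collagen products is lacking, so measure C for this one.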